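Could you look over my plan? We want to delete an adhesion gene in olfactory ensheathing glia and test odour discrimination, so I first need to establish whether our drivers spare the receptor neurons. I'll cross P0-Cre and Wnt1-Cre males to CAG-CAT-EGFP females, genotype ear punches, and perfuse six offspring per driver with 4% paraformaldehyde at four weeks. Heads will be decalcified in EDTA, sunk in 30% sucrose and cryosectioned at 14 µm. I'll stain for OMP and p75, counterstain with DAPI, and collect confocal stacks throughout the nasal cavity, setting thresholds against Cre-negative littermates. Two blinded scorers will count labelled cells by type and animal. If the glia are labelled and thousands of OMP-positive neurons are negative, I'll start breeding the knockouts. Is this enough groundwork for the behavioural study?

What we need to know is whether Cre has cut DNA in receptor neurons, but what we count is green fluorescence. Between the two, the CAT cassette must be excised, the transgene must be transcribed in that cell type, and EGFP must survive processing. A failure anywhere makes a recombined neuron look spared.

We can start with the protein. Soluble EGFP leaks from unfixed sections and dims in acid, but perfusion fixes it in place and EDTA decalcification is gentle. Green glia in the same sections would largely dismiss that worry. Glial processes wrapped around axons could make neurons appear labelled, although confocal scoring of cell bodies in the epithelium should separate them.

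Transcription is the weak link. CAG-CAT-EGFP is a randomly integrated transgene, and despite its nominally ubiquitous promoter, expression can vary with cell type and maturation. A progenitor could recombine, then produce OMP-positive neurons in which the reporter is weak or silent. Green glia show only that it works in glia, while Cre-negative littermates establish only background. Counting thousands of neurons would not help if they cannot turn green. Those neurons could still lose the adhesion gene, miswire and produce a discrimination defect that we would blame on glia.

We also have to carry the result over to another locus and probably an older animal. The adhesion allele may recombine more readily than the reporter, and any recombined basal cells could supply new neurons after four weeks.

I am fairly confident that the plan risks false reassurance, though I cannot say that this reporter is actually silent in these neurons. I would add two precautions. First, process a germline-recombined version of the same reporter identically, and trust negative neurons only if nearly all OMP-positive cells in that control are green throughout the cavity. Second, before behavioural testing, assay deletion of the adhesion allele in sorted, glia-free receptor neurons from the first conditional animals at the intended testing age.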